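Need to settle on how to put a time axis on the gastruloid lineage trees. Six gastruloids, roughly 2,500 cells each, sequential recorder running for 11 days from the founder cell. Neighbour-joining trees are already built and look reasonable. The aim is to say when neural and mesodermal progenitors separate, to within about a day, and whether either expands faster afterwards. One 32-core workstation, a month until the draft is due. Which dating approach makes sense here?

I'd date random subsamples with SciPhy in BEAST 2, which models sequential editing, and use your full neighbour-joining trees as a cross-check. Full Bayesian runs on 2,500 cells are unlikely to converge in a month, and locking the topology can turn placement errors into early splits and inflated growth.

- Draw two sets of about 200 to 250 cells per gastruloid and run two chains on each, which occupies 24 cores. Time a pilot for two days first, and confirm that your version handles missing tapes.
- Start from the pruned trees but let the topology move. Fix the origin at 11 days, begin with a strict clock, and use a birth-death prior. Estimate the sampled fraction, since fixing it can bias growth, and compare in the pilot with a run fixed at cells analysed over total cells in that gastruloid.
- Require agreement between chains and effective sample sizes above 200. Check that the implied final cell number and doubling times are plausible.
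- Map fates onto a few hundred posterior trees and record when lineages become restricted to neural or mesodermal descendants. Expect a window, since neuromesodermal progenitors can keep supplying both. Compare against shuffled labels, because sparse sampling makes lineages look restricted early.
- For expansion, compare branching after restriction between fates within each gastruloid, then treat the six as your replicates. A multitype birth-death model such as BDMM-Prime is more rigorous, but I'd try it only if time remains.

Before launching, check whether one-day resolution is achievable. You want at least one or two new edits per lineage per day, summed over tapes, around the separation. If tapes filled early or editing slowed with differentiation, the dates will be vague or biased. Any intermediate time point helps test this, as does comparing edit totals between fates.

If the chains are too slow by the end of week one, build full UPGMA trees from order-aware distances, scale founder to harvest to 11 days, and bootstrap over tapes, rebuilding the trees each time. That retains rare lineages but gives rougher intervals, and dates may run days early, so don't claim one-day resolution from it. Maximum likelihood branch lengths on your existing trees may share the locking bias, so check either shortcut against a small run with free topology. In the draft, describe the dates as lineage separation, since commitment can come later than the last shared division.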